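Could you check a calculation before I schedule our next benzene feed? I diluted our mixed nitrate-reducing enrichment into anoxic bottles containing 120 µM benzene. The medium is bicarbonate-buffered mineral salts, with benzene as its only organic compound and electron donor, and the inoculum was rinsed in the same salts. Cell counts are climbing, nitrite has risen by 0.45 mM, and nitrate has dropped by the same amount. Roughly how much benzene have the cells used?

They have probably used 30–45 µM, and ordinary stoichiometry is a reasonable way to get there.

That conversion misleads when a diluted community has something else to oxidize. In vitamin-supplemented medium, for example, non-degraders can apparently grow on the additives and make substantial nitrite before benzene is touched. Your medium supplies no other donor, and rinsing removed dissolved carryover, so you can go ahead.

1. Check where the nitrate went. Nitrite gain matches nitrate loss, so reduction is stopping at nitrite and each molecule represents two electrons.
2. Divide by the yield. Benzene supplies 30 electrons, giving 15 nitrite, or about 10 once you allow for biomass. Your 450 µM nitrite therefore corresponds to 30–45 µM benzene.
3. Subtract this from the dose. About 75–90 µM should remain, so the bottles do not need feeding yet.
4. Keep measuring both anions. If nitrite gain starts falling behind nitrate loss, this conversion will underestimate consumption, and you should time the feed by gas chromatography.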